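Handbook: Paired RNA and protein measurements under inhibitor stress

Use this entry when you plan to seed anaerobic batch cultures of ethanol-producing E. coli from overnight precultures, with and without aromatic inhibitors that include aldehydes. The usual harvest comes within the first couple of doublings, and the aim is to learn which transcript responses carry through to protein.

1. Save both inocula. Untreated stationary cells express frmA and sulfur assimilation genes more strongly than treated cells.
2. Record doublings at harvest. After one or two, these transcripts rise with treatment while their proteins barely differ, probably because the control inherited them.
3. Resample beyond fivefold growth. Most proteins disappear by dilution, whereas mRNA lasts minutes, and overall agreement is better by then, though incomplete.
4. Assay discordant proteins in both inocula, since ratios hide starting amounts.
5. Until then, report transcript induction without a detectable protein difference, and withhold the label "post-transcriptional."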